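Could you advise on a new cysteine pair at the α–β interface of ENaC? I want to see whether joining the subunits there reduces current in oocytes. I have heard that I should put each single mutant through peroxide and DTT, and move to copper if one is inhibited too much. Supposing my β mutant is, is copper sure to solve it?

No. Copper largely avoids the problem at mouse αE557C/γQ398C, but its dose and timing are only starting values for your pair.

The controls matter regardless. Peroxide can cause extra, DTT-resistant inhibition of oocyte-expressed ENaC carrying one engineered cysteine, which mimics a crosslink when wild type is your only comparison. Test wild type, both singles and the double. If either single shows that loss, give all four, in fresh oocytes, 1 µM copper sulfate for 40 seconds, a wash and 10 mM DTT for 1 minute. Accept linking when the effect requires both cysteines, withstands washing and reverses with DTT.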